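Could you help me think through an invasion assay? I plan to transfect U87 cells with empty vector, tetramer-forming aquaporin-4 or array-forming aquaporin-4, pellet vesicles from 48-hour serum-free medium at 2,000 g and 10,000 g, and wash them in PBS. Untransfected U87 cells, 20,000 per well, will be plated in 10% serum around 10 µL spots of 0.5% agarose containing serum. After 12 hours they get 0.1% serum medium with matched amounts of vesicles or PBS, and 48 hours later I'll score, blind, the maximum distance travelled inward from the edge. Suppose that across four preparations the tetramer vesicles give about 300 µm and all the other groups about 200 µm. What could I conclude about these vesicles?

You could conclude that vesicle preparations from cells expressing tetramer-forming aquaporin-4 increase U87 invasion distance in this assay by about 50%, while those from the array-forming isoform have no detectable effect. This assumes the difference holds across the four preparations, which are your independent replicates.

The empty-vector group accounts for transfection and for adding vesicles at all, the array group shows that the effect depends on the isoform, and matched doses and blind scoring make the comparison fair.

Could extra proliferation produce the same result? More cells can nudge a maximum distance upward, but all wells start alike, and 48 hours in 0.1% serum allows little division. A modest difference in number is very unlikely to advance the front by 100 µm, which cells must cover by actively working their way under the agarose.

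The reasonable reading is therefore that these vesicles promote invasive migration. The active cargo could be aquaporin-4 itself or something else that the tetramer-expressing cells package with it.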